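# Microviridae can dominate a stool virome after SISPA as much as after MDA

When a stool virome made by multiple displacement amplification (MDA) is full of Microviridae, the usual suspect is phi29 polymerase, which favors small circular ssDNA. You might expect a much lower share from sequence-independent single-primer amplification (SISPA), especially without second-strand synthesis. Yet enriched stool can give roughly nine-tenths Microviridae reads with either method. The side-by-side evidence comes from very few donors and results differ between labs, so check this in your own samples.

SISPA recovers ssDNA viruses when tagged reverse transcription goes directly into PCR, and adding a second-strand step leaves the mix of genome types broadly the same. With or without that step, ssDNA viruses usually dominate, though some donors give more dsDNA viruses.

Microviridae dominance under both methods occurs in adult stool that is bead-beaten in DNA/RNA Shield, filtered at 0.45 µm, ultracentrifuged and nuclease-treated, with 30 PCR cycles for SISPA. Without enrichment, most samples shift toward dsDNA viruses. Whether dominance persists with fewer cycles, tagged Klenow extension or other specimen types isn't established.

One guess at the cause is that SISPA also favors ssDNA. Alternatively, the extracts may already be rich in Microviridae, either naturally or because bead-beating and enrichment remove larger dsDNA phages. Either way, agreement between SISPA and MDA does not tell you whether the abundance is real, so validate it with an independent, low-bias method.

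Start by splitting a few extracts between SISPA and MDA. Use short-amplicon qPCR to measure the ratio of a resident Microviridae phage to a dsDNA phage before and after each amplification. Target several sites per genome, because SISPA coverage is uneven. Unamplified libraries are another reference, but they need enough DNA and can underrepresent ssDNA.

Amplification is still appropriate for recovering genomes from scarce material. SISPA tends to give a modestly higher viral read fraction. MDA tends to give fewer bacterial marker reads, longer contigs and more complete genomes, particularly circular ones.

When abundance matters, let the qPCR decide. If both methods raise the ratio, use an unamplified measure of abundance. If neither does, examine your enrichment steps or your donors. If only MDA does, prefer SISPA to reduce that skew, but still base abundance claims on unamplified material.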